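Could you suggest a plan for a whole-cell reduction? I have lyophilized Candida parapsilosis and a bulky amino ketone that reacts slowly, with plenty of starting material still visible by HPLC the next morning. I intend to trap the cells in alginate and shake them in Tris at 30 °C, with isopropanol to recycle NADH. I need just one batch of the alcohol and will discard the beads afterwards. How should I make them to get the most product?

Gel the beads in chilled 2% w/v zinc chloride, cure them for 12 hours, and wash them three times with 50 mM Tris at pH 7.5. Calcium is customary, but the gelling ion affects catalysis, and fresh zinc beads can take slow ketones substantially further, even those bearing amines. Zinc's drawback emerges on repeated reuse, which you do not need. The evidence is limited to one strain, so run matched calcium beads alongside, follow conversion for 24 hours, and confirm enantiomeric excess before committing your material.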